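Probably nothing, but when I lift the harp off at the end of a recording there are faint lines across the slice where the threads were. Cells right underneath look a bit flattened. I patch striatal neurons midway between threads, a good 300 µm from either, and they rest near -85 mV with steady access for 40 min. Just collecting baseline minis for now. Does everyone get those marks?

Yes, nearly everyone using a harp gets those marks. The threads compress the tissue directly beneath them, and at 300 µm you're well clear. Resting near -85 mV is just what healthy medium spiny neurons do, and 40 minutes of steady access suggests the slice is being held nicely still.

You'd only need a lighter harp if the threads started cutting through. Keep patching midway between them and collecting your minis.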